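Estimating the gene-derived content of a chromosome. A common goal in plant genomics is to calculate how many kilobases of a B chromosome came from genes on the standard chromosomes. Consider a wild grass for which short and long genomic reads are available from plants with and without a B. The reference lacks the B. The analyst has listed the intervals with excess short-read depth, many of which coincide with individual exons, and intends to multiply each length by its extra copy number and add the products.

This sum can be much too small. Introns that have diverged beyond the reach of short-read alignment show no excess, so a complete duplicate is counted as though it were an intronless retrocopy. If introns make up four fifths of a gene, about four fifths of its length can be missed. Structure must therefore be settled first.

Estimate extra copies as 2R − 2 for single-copy diploid loci, where R is the carrier-to-noncarrier ratio of exon depths, each normalized to its genome-wide mean. Poor noncarrier coverage inflates this estimate.

Then map the long reads with a genomic aligner. Where carrier excess extends through variant-rich introns, count the whole copy. Separately, realign candidate reads, including clipped and unmapped ones, with a splice-aware program such as GMAP, since standard alignment can miss retrocopies. Where exons join directly, count only their length.

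How often introns escape detection is unmeasured, so no general correction factor can be applied. Verify each structure against all alignments and other carriers, and give both exon-only and full-length totals for unresolved genes.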